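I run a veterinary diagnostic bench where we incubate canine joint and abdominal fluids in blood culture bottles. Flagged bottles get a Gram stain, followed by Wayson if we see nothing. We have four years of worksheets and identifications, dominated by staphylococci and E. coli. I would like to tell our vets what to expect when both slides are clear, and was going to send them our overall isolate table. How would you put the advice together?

Build a separate table for bottles with two clear slides. Your overall table is dominated by organisms that microscopy readily finds, and an uncommon group that is often overlooked can outnumber them among the leftovers.

Start from the unamended worksheets and exclude controls. Within each organism group, count those found on Gram (G), those found only with Wayson (W), and those found only on subculture (M). Keep yeasts apart, by species where possible. Work out the second stain's recovery, W/(W+M), and the chance of escaping both, M/(G+W+M). For each fluid, multiply that chance by the group's prevalence and scale the products to total 100%.

Check that recovered, missed and no-growth bottles account for every negative first slide, and tell the vets how often nothing grows. Give confidence intervals, as your misses may be few.

In adult human blood cultures, yeasts can account for around half of the organisms that escape both stains. I would look for them, but that fraction is not established for canine fluids, and your own counts must decide the ranking.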